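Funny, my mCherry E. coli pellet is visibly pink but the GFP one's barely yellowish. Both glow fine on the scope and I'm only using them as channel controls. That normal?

Yes, that's normal. mCherry absorbs green and yellow light, where your eyes are very sensitive, so it makes an obvious pink pigment. GFP absorbs blue, giving a faint yellow-green that gets lost against the beige of the cells. Pellet colour is therefore a poor guide to their relative expression.

Since both glow well, they're fine as channel controls. Just image each in both channels at your sample settings, without saturating, to check bleed-through.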